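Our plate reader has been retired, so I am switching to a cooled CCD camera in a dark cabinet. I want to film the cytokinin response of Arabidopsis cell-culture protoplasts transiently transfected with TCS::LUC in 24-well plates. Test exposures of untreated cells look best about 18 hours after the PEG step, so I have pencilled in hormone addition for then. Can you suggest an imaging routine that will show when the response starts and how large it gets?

Book the camera for six hours after transfection. Your attractive 18-hour pictures show luciferase made without hormone, which can obscure most of the induction even in responsive cells. A camera collects that background just as a plate reader does, and dividing by the first frame cannot restore the contrast.

Rest the washed cells at about 25°C. At six hours, dispense at least four wells per condition from one transfection and add D-luciferin to 200 µM. Take a frame every 5 minutes for an hour to confirm that the groups match. Then add trans-zeatin to 1 µM, or vehicle, and keep filming for up to 10 hours. If the images are faint, bin pixels or lengthen the exposure.

Subtract dark frames and extract a trace for each well. Onset is where treated and vehicle traces diverge. For size, report the ratio and the difference of their areas after treatment.

Six hours comes from one culture, so also try four, eight and overnight, and select the clearest separation relative to noise on your camera.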